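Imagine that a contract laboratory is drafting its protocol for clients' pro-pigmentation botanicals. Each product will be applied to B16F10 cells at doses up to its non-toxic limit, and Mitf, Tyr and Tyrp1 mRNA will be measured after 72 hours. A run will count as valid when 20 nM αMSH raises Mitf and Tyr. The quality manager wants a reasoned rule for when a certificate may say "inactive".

An "inactive" verdict requires conditions under which activity would show. A valid run does not guarantee these, because a melanogenic extract can leave all three transcripts flat in monoculture, yet raise them with low αMSH or keratinocytes present.

Hence every negative needs a retest. Give top-dose product together with an αMSH dose that does nothing alone, about 0.2 nM. At 72 hours, calculate 2^(−ΔΔCt) against β-actin, relative to that αMSH dose alone. Certify a rise as "active with priming". Otherwise, try keratinocyte co-culture before certifying the product inactive.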